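Sequencing a drug's target gene is meant to predict whether a bacterium will respond. In the cattle organism Mycoplasma bovirhinis, primers based on the reference strain overlook a second, divergent version of one such gene. The mutation associated with poor response often sits only there, so the isolate passes as susceptible.

Marine ecologists count Richelia, a cyanobacterium living inside diatoms, by its orange glow on filters. In certain blooms it glows red like its host, for unknown reasons, and occupied cells pass as vacant. Both methods were established on one version of their target, and both return a believable negative on meeting another.

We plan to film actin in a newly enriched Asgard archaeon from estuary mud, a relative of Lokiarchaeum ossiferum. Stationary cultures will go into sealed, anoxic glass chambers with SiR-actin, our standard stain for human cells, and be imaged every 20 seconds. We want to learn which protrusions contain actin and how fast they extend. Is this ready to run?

Here too, a reagent proven on a familiar target is being sent after a distant relative. Human actin corresponds to the reference gene, and a dark protrusion could mislead us as a seemingly vacant diatom does. In L. ossiferum, SiR-actin and FastAct_X barely stain, probably because they bind its actin poorly, whereas original FastAct labels bodies and moving protrusions. That probe also appears to halve protrusion growth speed. Neither effect is established for our organism, so run a pilot first.

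1. Start with original SPY650-FastAct, diluted 1:1,000 into the culture, for at least three hours without oxygen.
2. Compare other probes alongside it, whatever their reputation in eukaryotes. Unstained cells and bacterial partners should stay dark.
3. Choose the lowest concentration that reveals protrusions that still move, and use it to locate actin.
4. Measure native extension rates in unstained cells from the same culture by phase contrast.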